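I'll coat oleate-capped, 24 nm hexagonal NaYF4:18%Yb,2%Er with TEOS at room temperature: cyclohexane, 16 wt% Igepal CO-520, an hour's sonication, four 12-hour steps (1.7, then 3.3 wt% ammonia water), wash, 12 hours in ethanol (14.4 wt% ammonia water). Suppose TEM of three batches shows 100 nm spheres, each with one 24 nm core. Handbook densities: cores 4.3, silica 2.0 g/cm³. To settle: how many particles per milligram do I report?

Your count follows from the mass of one particle, and the TEM supports a simple core-shell model, with no empty silica spheres or multiple cores to correct for. A 100 nm sphere has a volume of 5.24 × 10⁻¹⁶ cm³. The 24 nm core takes up 7.24 × 10⁻¹⁸ cm³ and weighs 3.1 × 10⁻¹⁷ g. The remaining 5.16 × 10⁻¹⁶ cm³ of silica weighs 1.03 × 10⁻¹⁵ g, giving 1.06 × 10⁻¹⁵ g per particle.

I considered whether sonication and days in ammonia could change the cores' crystal structure and invalidate their handbook density. Hexagonal NaYF4 is the stable phase at room temperature, and converting it takes temperatures of hundreds of degrees. The unchanged 24 nm diameter also argues against appreciable etching. In any case, the core supplies only about 3% of the mass, so even a 10% error in its density would move your answer by just 0.3%.

The shell matters more, because silica grown at room temperature is somewhat porous and holds water. However, 2.0 g/cm³ is already below the 2.2 of fused silica and is reasonable for this material. A true value of 1.8 would raise the count by about 11%. That is comparable to the effect of a 3 nm error in the outer diameter, about 9%, so it limits your precision without undermining the calculation.

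Report about 9.4 × 10¹¹ particles per milligram of washed, dry, coated material. Describe it as calculated from the TEM dimensions and assumed densities of 4.3 and 2.0 g/cm³, with a rough uncertainty of 15–20%.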